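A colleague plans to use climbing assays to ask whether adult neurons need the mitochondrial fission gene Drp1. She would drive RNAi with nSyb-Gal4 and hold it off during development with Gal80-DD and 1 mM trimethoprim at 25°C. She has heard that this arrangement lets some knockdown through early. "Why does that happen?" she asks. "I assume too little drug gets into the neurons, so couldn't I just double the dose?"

The leak is real. Under her conditions nSyb-Gal4 remains substantially active, and with Vps13D RNAi the result is defective mitophagy in larval motoneurons and poor climbing at emergence. How much harm it does with her Drp1 line is unknown.

Her explanation is possible but unproven. Neurons may receive too little trimethoprim at 25°C, or Gal80-DD may simply cope better when there is less Gal4 to repress. Doubling the dose bets on the first account. Cooling helps under either, since at 18°C the driver's output falls and repression becomes much more complete.

She should keep the dose at 1 mM, rear at 18°C until eclosion, and then induce on plain food at 25°C. Against an identically handled control RNAi, she should compare both day-1 climbing and neuronal mitochondrial shape before induction. The imaging matters because flies with slight leak can still climb well.

If either comparison shows a defect, she should report that defect as developmental. If both match the control, she can treat a later decline as adult-onset.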